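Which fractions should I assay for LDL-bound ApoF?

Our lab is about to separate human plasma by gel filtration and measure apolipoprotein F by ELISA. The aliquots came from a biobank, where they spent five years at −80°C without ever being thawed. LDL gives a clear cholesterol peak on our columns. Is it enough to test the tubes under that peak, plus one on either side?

Best answer: No, that would miss most of it. Even in unthawed aliquots, ApoF gradually comes off LDL at −80°C and then runs at about 96 kDa. Continue your ELISA past albumin, find that region with size standards, and split the peaks at their valleys. Total concentration times volume for each, then report LDL plus 96 kDa as reconstructed LDL-bound ApoF. Omit the HDL-associated peak at 470 kDa, which seems stable. This rests on limited evidence, so include fresh plasma, where the 96 kDa peak should be absent.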